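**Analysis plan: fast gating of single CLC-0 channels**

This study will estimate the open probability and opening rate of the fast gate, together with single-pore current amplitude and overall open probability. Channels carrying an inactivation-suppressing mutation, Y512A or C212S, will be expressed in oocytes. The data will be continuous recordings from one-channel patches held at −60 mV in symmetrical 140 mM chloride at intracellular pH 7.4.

The natural first move would be to trust the mutation, remove any plainly silent stretches, and treat everything else as fast gating. That can underestimate both fast-gate quantities. Y512A still undergoes frequent closures of both pores, some short enough to blend with the ordinary closures of about 10 ms. We regard the short extras as probable slow gating, while allowing that an additional closed state in each pore could contribute.

We will therefore use C212S wherever possible. It has essentially no closures longer than 100 ms under these conditions, but may conceal briefer slow ones, so both mutants will be processed alike.

1. We will inspect each record at 5 Hz filtering to reveal long closures.
2. A second copy, filtered at 100 Hz, will be idealized into zero, one and two open pores.
3. We will fit the fast zero-current time constant, τ₀, and confirm that it is near 10 ms. At that value, fewer than 1% of fast closures exceed 50 ms.
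4. All zero-current events exceeding 50 ms will be removed from both the event list and total time.
5. The remaining time at each level will give the fast-gate open probability, Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). We will refit τ₀ and take 1/(2τ₀) as the opening rate per pore.
6. We will report the fraction of time removed and Po at cutoffs spanning 40 to 100 ms. The chosen cutoff is workable, but is not established as superior, and slow closures below it remain.
7. For cut and uncut data, we will test whether zero-current dwell times follow one exponential and occupancies agree with (1−Po)², 2Po(1−Po) and Po². This detects extra closures without establishing the origin of the brief ones.

Amplitude needs no exclusion, because closures leave the spacing between levels unchanged. Overall open probability will come from uncut records, because every closure counts toward it.

For fast gating, records passing step 7 uncut may be analyzed whole, and those passing only after exclusion will keep the cutoff. The rest will be fitted with additional closed states.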